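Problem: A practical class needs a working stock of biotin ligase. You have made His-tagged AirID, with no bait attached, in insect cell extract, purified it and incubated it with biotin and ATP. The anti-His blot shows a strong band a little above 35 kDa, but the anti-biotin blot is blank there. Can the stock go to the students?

Possibly. Active AirID on its own normally gives no detectable self-biotinylation band, although BioID, TurboID and AirID–bait fusions can. Your blot therefore cannot separate good stock from bad.

Incubate an aliquot with biotin, ATP and an AviTag-bearing protein of a clearly different size. Prepare a second tube without enzyme, and blot both for biotin. An enzyme-dependent band at the substrate's size shows that the stock is catalytically active. If none appears, suspect the enzyme, biotin or ATP. Evidence on self-labelling covers few expression systems, so let this substrate reaction decide.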